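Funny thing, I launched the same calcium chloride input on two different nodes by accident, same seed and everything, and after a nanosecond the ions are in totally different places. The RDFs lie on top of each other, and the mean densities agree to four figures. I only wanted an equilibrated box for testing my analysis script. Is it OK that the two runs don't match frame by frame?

Yes, that's completely normal, and either box is fine for testing your script. Molecular dynamics is chaotic, and different hardware, thread scheduling or load balancing changes the order in which forces are added. The resulting rounding differences grow until the trajectories part company, typically within picoseconds. The seed only fixes the random numbers.

What should agree are the averages, and your RDFs and densities do. Take the final frame of either run and carry on. Keep the spare trajectory too, since running your script on both gives you a rough idea of the sampling noise. When you need identical output to check a code change, use the same saved trajectory each time.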